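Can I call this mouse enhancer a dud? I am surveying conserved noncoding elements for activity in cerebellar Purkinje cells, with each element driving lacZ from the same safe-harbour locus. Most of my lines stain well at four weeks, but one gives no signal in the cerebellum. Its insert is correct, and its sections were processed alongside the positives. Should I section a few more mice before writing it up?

First check that this line still has Purkinje cells. If they were lost or changed identity, even a working enhancer could look silent. More mice, a correct insert and positive lines at the same locus cannot exclude that.

Co-stain for beta-galactosidase and calbindin beside an age-matched positive line, and inspect the Purkinje layer. Normal calbindin without reporter supports "no detectable activity at four weeks." If both are missing there, while calbindin stains elsewhere in the brain, report "inconclusive," without claiming that the cells died. If calbindin is absent everywhere, restain.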